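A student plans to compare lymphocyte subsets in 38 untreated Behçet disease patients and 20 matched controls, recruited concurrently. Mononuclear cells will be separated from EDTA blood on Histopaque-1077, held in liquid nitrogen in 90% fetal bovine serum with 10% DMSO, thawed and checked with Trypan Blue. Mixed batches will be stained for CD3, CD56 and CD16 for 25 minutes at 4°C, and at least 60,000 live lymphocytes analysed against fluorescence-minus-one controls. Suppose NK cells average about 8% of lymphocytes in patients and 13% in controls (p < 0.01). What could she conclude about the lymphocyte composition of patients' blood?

If I follow an NK cell through this, it waits in EDTA, settles at the Histopaque interface, meets DMSO, freezes, thaws and is stained in the cold. It gets little warm time in which to change identity and none in which to multiply. It may shed some CD16 after handling, which could blur the subsets, but it should remain CD3-negative and CD56-positive, so I would count it that way.

Might a patient's NK cell, coming from inflamed blood, die more readily on thawing? Trypan Blue on the whole sample could miss that. However, turning 13% into 8% would require patients' NK cells to be recovered roughly 40% less well than controls' NK cells, relative to other lymphocytes. NK function suffers after freezing, but frequencies generally hold up reasonably well, and both groups share the procedure and staining batches. So large a selective loss seems unlikely.

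I also picture its neighbours. Activated neutrophils in Behçet disease can become buoyant enough to join the interface and dilute the lymphocytes. They survive freezing poorly, though, and survivors mostly fall outside a live lymphocyte scatter gate, so they should barely affect the denominator.

I think she can conclude that NK cells make up a smaller share of circulating lymphocytes in untreated Behçet patients, by about five percentage points, or nearly 40% in relative terms, as measured in cryopreserved cells. Whether there are fewer NK cells per microlitre or more of the other lymphocytes requires absolute counts, and the proportion alone does not establish a cause.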